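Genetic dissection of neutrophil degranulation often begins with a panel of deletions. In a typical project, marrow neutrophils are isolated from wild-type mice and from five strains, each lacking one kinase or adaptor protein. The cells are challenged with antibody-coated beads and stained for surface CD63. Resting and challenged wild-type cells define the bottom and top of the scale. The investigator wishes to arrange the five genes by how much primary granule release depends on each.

Such a ranking must rest on secreted cargo. CD63 is present on several kinds of vesicle, and its surface signal can stay near half the stimulated level even when myeloperoxidase (MPO) secretion has ceased. Some signaling defects separate the two readouts while others do not, so staining alone can put genes in the wrong order.

Each genotype also requires its own baseline. Loss of kinase signaling can lower resting CD63, making a responsive mutant look impaired on a wild-type scale.

Begin with a pilot of the bead challenge. MPO may increase only about twofold, so let the observed variability determine replication. Then plate equal numbers of every genotype with and without beads for equal times. Chill and centrifuge the plate, and store the supernatants with protease inhibitors at −80°C. Quantify MPO by ELISA within the standard curve, trying dilutions of 1:30 to 1:50 first.

Stain the pellets without permeabilization for viability, Ly6G and CD63, and record both CD63 intensity and the positive fraction. Omit conditions that kill cells, since leaked MPO resembles secretion.

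Within each experiment, evaluate each readout separately:

Percent inhibition = 100 × [1 − (mutant with beads − mutant without) / (wild type with beads − wild type without)].

Order the genes by average MPO inhibition from three or more independent experiments, giving equal rank to those that noise cannot separate. Present CD63 alongside, including each mutant's resting level relative to wild type and its fold increase. Dim cells with a preserved fold increase may have altered resting traffic, and permeabilized staining reveals whether total CD63 is reduced. Measure bead uptake as well, because a deletion may act by preventing ingestion.

Where the readouts diverge, follow the cargo, preferably verifying with elastase. Support for the divergence is still slender, and "half" is no conversion factor. CD63 can replace the cargo assay once it has been shown to track release for these genotypes and this stimulus.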